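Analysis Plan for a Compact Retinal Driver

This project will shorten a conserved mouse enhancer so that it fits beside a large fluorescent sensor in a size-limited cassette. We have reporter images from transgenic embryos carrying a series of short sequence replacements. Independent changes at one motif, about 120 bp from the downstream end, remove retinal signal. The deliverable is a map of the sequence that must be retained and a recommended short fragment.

Rationale. We will not mark the motif as indispensable from replacements alone. Different replacements may share a local disruption that disables the whole enhancer, even when the region can be removed. We could then spend scarce space on unnecessary sequence.

Primary comparison. We will assay the wild type, two spacing-preserving substitutions of the entire motif, and two nested truncations removing the motif and its surroundings. Two endpoints help reveal whether deeper cuts lose additional inputs. We will avoid a motif-only deletion because it could itself be disruptive.

Outcomes. For each construct, we will report expressing embryos out of all transgenic embryos, with distribution and brightness in every tissue.

Decision rules. If both substitution and truncation reduce signal, we will retain the region as a supported activating input, noting that neighboring sites may contribute. If only truncation does, we will retain it for its other sequence. If neither does on retesting, we will seek redundant sites and repeat the substitution in an active fragment lacking them. If only substitutions silence it, the truncation becomes a candidate driver and triggers follow-up.

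Follow-up. We will invert approximately 50–80 bp around the motif, with and without a substitution, at two sets of breakpoints to control for junction effects. Restored mutant expression alongside a functional unmutated inversion will count as support for context-dependent disruption. Before labeling the motif nonactivating, especially without rescue, we will mutate adjacent sites alone and with the original substitution. Higher or restored signal will suggest that truncation removed an activator together with a repressor.

Limits. Inversion rescue has little precedent, and its structural explanation is unproven. Truncations can also behave differently between systems, so we will recommend the shortest fragment with adequate strength and correct pattern only after testing it beside the full enhancer in the final cassette. We will make no claim of dispensability at the native locus without editing it.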